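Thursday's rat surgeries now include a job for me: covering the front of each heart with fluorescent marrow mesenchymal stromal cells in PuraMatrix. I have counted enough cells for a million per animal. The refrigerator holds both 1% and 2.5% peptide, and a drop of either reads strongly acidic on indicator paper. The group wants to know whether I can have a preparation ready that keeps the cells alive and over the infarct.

Normally I would neutralize an acidic carrier first, but NaOH clumps this peptide and increases cell death. Sonicating the clumps only trades problems: survival recovers, while the coat vanishes from the heart within an hour despite sticking to a slide. I'll omit the base. My cells should tolerate the resulting pH of 4–5 for an hour, and the peptide can finish assembling where it lands.

I need 0.8–1.0% final peptide, because weaker gels slip and 1.2% hurts viability. That means using the 2.5% bottle. The 1% would require an untested four-to-one mixture with less salt and buffer.

For each rat, I'll sonicate the stock, take 26 µL and make it up to 40 µL with concentrated sucrose, reaching about 10% sugar. The cells go into 40 µL of Hanks' balanced salt solution. I'll unite them gently once the heart is exposed and apply drops.

Before Thursday, I want dead-cell counts against saline at 10 and 60 minutes, plus confirmation that fluorescence remains on a heart after an hour with the chest closed.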